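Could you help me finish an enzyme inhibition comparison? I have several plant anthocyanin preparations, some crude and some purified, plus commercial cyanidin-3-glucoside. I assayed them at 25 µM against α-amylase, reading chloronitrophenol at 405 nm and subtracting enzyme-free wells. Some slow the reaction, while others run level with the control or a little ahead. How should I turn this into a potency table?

Hold off on labeling anything inactive. Preparations from black carrot, even HPLC isolates, can make product release look faster than it is, enough to cancel the roughly 10–25% inhibition expected at your dose. Co-purified compounds might enhance the product's absorbance, which your product-free blanks would miss, but that explanation is unproven. Regard level rates as inconclusive and faster ones as a warning. The calorimetry below matters most.

1. Verify each anthocyanin concentration, and let samples stand at assay pH for an hour. Keep optical assays at or below about 50 µM, beyond which pigment swamps the signal.
2. Prepare chloronitrophenol standard curves with and without each sample at matched pH. If slopes differ, convert each rate with its own slope. This correction has not been validated.
3. Fill an isothermal titration calorimeter cell with about 1 mM substrate, with or without 100 µM sample, and equilibrate at 37 °C.
4. Add enzyme in a single injection, to about 5 nM. Collect baseline-corrected power P(t) until it returns to baseline, adjusting the enzyme amount for the series so that inhibited reactions finish.
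5. Integrate for cumulative heat Q(t) and total heat Qtot. With initial substrate S0, compute v = S0 × P(t)/Qtot and S = S0 × (1 − Q(t)/Qtot).
6. Plot v against S. Inhibitors give lower initial power and longer reactions. Confirm that total heat stays close to the control's.
7. Compare every sample with your cyanidin-3-glucoside, using the same concentration, enzyme, substrate and pH.
8. Repeat at 25 µM, since inhibition at 100 µM could simply reflect the higher dose. If it appears only by calorimetry at 25 µM, build your table from calorimetry.

Report an order of potency, because one concentration cannot establish constants or a mechanism. Absorbance remains reasonable for dilute commercial monoglucosides. Experience differs among labs, and masking may not affect your plants, so let step 8 tell you whether it does.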